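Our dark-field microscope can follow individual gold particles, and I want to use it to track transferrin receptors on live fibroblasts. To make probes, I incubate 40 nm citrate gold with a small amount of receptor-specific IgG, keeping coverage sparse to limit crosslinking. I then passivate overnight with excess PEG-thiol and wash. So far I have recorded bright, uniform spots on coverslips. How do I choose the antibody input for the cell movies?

Settle the attachment before tuning the input. Sparse coverage and a head start do not guarantee that PEG will merely fill the spaces. A night of excess thiol followed by washing can remove essentially all detectable adsorbed IgG, while the gold still scatters brightly.

Give the antibody its own sulfur bond to the surface. Incubate it overnight at 4 °C in HEPES-buffered saline, pH 8.6, with 2.5 moles of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate per mole. Mix this with bare gold for two cold hours, then passivate and wash as before. As a first guess, half will stay, so offer twice the average number you want.

Findings elsewhere are inconsistent, and your particle size may behave differently, so test the original probes too. Release protein from a known number of particles with DTT and hot SDS, and run a fluorescently stained gel with unmodified and PEGylated standards. One IgG per particle corresponds to about 0.25 µg per 10¹² particles. Before collecting tracks, confirm that your probes label fibroblasts more than PEG-only gold does.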